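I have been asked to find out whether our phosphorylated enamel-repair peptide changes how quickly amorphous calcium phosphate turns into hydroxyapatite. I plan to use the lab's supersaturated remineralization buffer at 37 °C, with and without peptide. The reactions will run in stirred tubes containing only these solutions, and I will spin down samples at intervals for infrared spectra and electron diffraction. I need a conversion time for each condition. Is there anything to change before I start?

Buffer can mislead when the question is ordered repair on a tooth. Two related peptide coatings that guide aligned growth on etched bovine enamel in artificial saliva leave disordered mineral after three days in buffer, for reasons that remain unsettled. My tubes contain no enamel, though, and I am not scoring a repair layer. Precipitation in solution is the very process I want to time, so a precipitating mixture suits the job. I will keep the buffer, sample both conditions on the same schedule, and compare when crystalline signals appear.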